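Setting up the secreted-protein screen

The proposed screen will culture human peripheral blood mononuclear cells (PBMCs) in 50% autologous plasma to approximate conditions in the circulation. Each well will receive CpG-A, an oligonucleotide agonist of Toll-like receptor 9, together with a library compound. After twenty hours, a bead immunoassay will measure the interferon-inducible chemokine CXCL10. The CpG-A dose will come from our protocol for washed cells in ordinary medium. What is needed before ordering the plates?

Run a small pilot to establish that CpG-A induces interferon genes in the plasma-rich culture. In healthy adult blood anticoagulated with acid-citrate-dextrose and stimulated for six hours, the related oligonucleotide CpG-C induces mainly inflammatory genes, without the interferon signature it gives in PBMCs. Findings vary between laboratories, and your culture could go either way. If it behaves like that blood, the screen will have little interferon response to inhibit.

1. Collect cells and plasma from two or three donors, including a healthy one. Set up plasma-rich cultures, ordinary PBMC cultures and whole blood from each, so that donor differences cannot masquerade as culture effects.
2. Test three CpG-A doses, since the usual dose might not transfer. Add medium-only wells for a baseline and wells with R848, a small-molecule agonist of receptors 7 and 8, as a positive control.
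3. At twenty hours, measure IFIT1, MX1 and IL1B by quantitative PCR, and save supernatant for the beads. The first two genes report interferon, while IL1B reports inflammation.
4. Score the two programs separately, counting a twofold rise over the donor's corresponding medium-only well. Exclude endotoxin before crediting CpG-A with an IL1B rise, because contamination also produces one.
5. Read R848 first. If it fails to induce interferon genes in healthy blood, repair the assay. Recombinant IFN-α will show whether the cells can respond to interferon at all.
6. If CpG-A fails in every format, check the reagent, dose and delivery, because nothing yet implicates the culture conditions.
7. If it works only in ordinary PBMC cultures while R848 works throughout, try that format first. Should plasma be essential, repeat the pilot with another anticoagulant or a later harvest, though neither is an established fix.
8. If it induces interferon genes in the plasma-rich wells, order the plates and screen at a dose that worked.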